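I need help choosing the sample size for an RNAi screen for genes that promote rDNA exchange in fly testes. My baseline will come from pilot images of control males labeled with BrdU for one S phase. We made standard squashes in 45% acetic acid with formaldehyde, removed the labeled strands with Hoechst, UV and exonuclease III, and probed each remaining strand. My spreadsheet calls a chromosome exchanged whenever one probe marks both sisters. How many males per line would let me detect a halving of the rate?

Rebuild the baseline before sizing the screen. Fixation in 45% acetic acid can yield BrdU-independent signal within 4–5 minutes, probably by breaking DNA so that either strand gets digested. Your spreadsheet could be counting that signal as exchange. RNAi would not be expected to remove such false calls, so a true halving could look much smaller. Real exchanges may also be obscured, and adding flies corrects neither error.

1. Repeat the pilot with 4–5 minutes in 13% acetic acid/4% formaldehyde. Each milliliter contains 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water.
2. Give unlabeled brothers the complete treatment, and require essentially blank slides. The recipe is supported only by practical experience, so decrease the acid if signal persists, making sure chromosomes remain scorable.
3. Estimate the exchange fraction and its variation among males from the new slides. Simulate screens at that rate and half of it, treating males as replicates, and choose the number that reaches your desired power.

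Leave out the old counts, because there is no established correction factor for them.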